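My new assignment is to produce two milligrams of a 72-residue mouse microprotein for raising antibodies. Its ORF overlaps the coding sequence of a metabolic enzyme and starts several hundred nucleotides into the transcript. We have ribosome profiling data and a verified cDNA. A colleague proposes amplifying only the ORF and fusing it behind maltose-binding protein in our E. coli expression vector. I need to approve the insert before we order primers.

Dropping native upstream sequence would concern me if mammalian ribosomes had to find this internal start by scanning, since they can miss it when only the Kozak context remains. Here, bacteria will initiate at the vector's ribosome-binding site and translate through maltose-binding protein into the insert. The mouse leader has no role in that, so the ORF alone is the right insert. I will check the fusion frame and stop codon, order the primers, and run the usual small induction before scaling up.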